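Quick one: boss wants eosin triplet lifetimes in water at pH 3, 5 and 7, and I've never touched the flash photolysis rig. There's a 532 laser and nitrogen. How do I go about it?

Excite nitrogen-purged eosin at 532 nm and follow its triplet absorption near 580 to 600 nm as it decays. Have the rig's owner take you through alignment and triggering first, and wear goggles rated for 532 nm and any residual 1064 nm, since stray reflections can blind.

- Make about 2 to 5 µM eosin Y in 5 to 10 mM buffer, using phosphate at pH 3 and 7 and acetate at pH 5. Low dye concentration limits self-quenching. Take an absorption spectrum of each.
- Bubble nitrogen through about 3 mL in a septum-capped 1 cm cuvette with four clear sides for 20 minutes, with a vent needle. Then keep the gas flowing over the surface.
- Overlap the laser with the probe beam and start at around 1 mJ per pulse or less. Put a 532 nm blocking filter before the detector, and shutter the probe between shots to limit bleaching.
- Record about 5 ms initially, with 10% before the trigger, then adjust to cover five lifetimes. Use DC coupling and average 16 to 32 shots at about 1 Hz.
- Convert to absorbance change and fit an exponential plus an offset. Expect hundreds of microseconds to a millisecond or so, depending largely on residual oxygen.

Do pH 7 first, and purge until the lifetime stops increasing. Then halve the pulse energy. If the decay slows, triplets are reacting with each other, so go lower or fit the tail. Letting air back in should cut the lifetime to a few microseconds, confirming that it's the triplet.

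If the signal is weak, follow ground-state recovery near 515 nm, though long-lived radicals can add a slow tail there.

At pH 3, eosin is largely protonated to the monoanion, so a changed spectrum and weaker signal are normal. Measure two independently purged samples per pH, because a small air leak can easily pass for a pH effect.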